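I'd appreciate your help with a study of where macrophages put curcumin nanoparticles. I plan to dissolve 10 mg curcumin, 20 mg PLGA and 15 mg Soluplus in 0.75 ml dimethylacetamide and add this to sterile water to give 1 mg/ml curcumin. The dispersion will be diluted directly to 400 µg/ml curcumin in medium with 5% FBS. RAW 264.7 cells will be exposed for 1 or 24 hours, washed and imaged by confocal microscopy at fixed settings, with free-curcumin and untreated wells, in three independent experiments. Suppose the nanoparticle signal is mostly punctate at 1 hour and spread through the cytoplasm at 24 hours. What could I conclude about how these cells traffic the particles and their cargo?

Your dilution determines what state the cells will be in. Curcumin at 400 µg/ml is about 1.1 mM, whereas free curcumin typically harms RAW cells at a few tens of micromolar over a day. Encapsulation slows exposure, but releasing only 5% would supply roughly 55 µM.

The solvent comes along too. Your 10 ml dispersion contains 7.5% dimethylacetamide, leaving 3%, or roughly 0.3 M, on the cells. That is well above the usual few tenths of a percent and is likely to be toxic over 24 hours. The dispersion also makes up 40% of the final volume, cutting salts and nutrients to about 60% of normal. Dimethylacetamide crosses membranes, so it won't prevent the resulting swelling.

The early puncta could be endocytosed particles or surface deposits, but the diffuse 24-hour signal will most likely come from injured or dead cells, with curcumin staining their membranes. You couldn't infer lysosomal escape or normal cargo release, and curcumin fluorescence doesn't locate the polymer. The free-drug wells would probably be dying as well.

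I'd remove the solvent by dialysis or washing, resuspend in isotonic medium, and use about 10–20 µM curcumin (4–7 µg/ml) after confirming viability. Include vehicle and blank-particle controls, a dead-cell stain, a lysosomal marker and covalently labelled PLGA.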